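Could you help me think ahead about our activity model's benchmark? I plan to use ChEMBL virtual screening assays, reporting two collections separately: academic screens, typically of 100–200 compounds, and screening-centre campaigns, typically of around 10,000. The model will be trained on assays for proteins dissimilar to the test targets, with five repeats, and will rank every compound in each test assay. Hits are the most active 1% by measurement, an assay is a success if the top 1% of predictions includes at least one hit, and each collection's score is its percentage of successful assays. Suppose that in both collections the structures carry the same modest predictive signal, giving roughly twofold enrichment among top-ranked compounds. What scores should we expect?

Let's put the two collections side by side and count picks. With 100 compounds, we have one hit and one pick. With 200, we have two of each. With 10,000, we have 100 hits and 100 picks. A random pick has a 1% chance of being a hit everywhere, and twofold enrichment raises that to about 2%.

The concern is that we need only one hit, however many picks we get. At 100 compounds, our single pick succeeds about 2% of the time. At 200, two picks succeed about 4% of the time. At 10,000, we expect two hits among our picks, and the chance of getting none is roughly 0.98 to the hundredth power, or 13%. We therefore succeed about 87% of the time.

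Now let's remove all skill. Random ranking succeeds in about 1–2% of the small assays and 63% of the large ones. Size alone thus opens a gap of about 60 points. The large assays also approach saturation: fourfold enrichment would give about 98%, leaving little room to distinguish better models. Meanwhile, the small assays are starved of successes, so a hundred of them would yield only about three.

Could clusters of similar compounds soften this? They make our picks succeed or fail together, which could lower the large-assay score somewhat. But our 100 picks would have to behave like just a few independent ones to close the gap, which is implausible for a diverse screening library.

So we should expect roughly 2–4% for academic screens and 85–90% for screening-centre campaigns, despite identical skill. Reporting them separately doesn't make those scores comparable. We should show each beside its size-matched random baseline and compare enrichment factors, pooling observed and expected hits across the small assays. That should give about two in both collections.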